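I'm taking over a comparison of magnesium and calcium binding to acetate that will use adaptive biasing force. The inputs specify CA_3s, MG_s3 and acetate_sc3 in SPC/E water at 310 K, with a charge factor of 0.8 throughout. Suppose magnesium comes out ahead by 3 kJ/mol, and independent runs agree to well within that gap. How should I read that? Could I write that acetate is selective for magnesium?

Before interpreting the gap, I need to hold each ion's own binding free energy up against experiment. These parameters at 0.8 get magnesium about right and make calcium too weak, which produces a false preference of just this size. Adaptive biasing force samples the same faulty energy surface as any other method. Agreement between runs would only show that the number is reproducible.

First I'll make sure the inputs to that comparison are sound. I'll allow about 3 μs per condition and sample both the distance to the carboxyl carbon and the ion's hydration. For counting waters, the switching radii are 0.275 nm for magnesium and 0.310 nm for calcium. Anything with an ion–carbon distance inside 0.4 nm is bound, and both free energies need correcting for standard volume and ionic strength.

Next I'll convert the measured constants with ΔG° = −RT ln K and compare magnesium, calcium and their difference. I'll do it a second time with solvent-shared pairs counted. If the agreement shifts, I have to settle which definition fits the measurement before refitting anything.

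Then I'll rerun the calcium system at 0.85, changing its switching radius to 0.3067 nm, while magnesium stays at 0.8. For this force field, that combination lands both inside their experimental ranges. I'll also look at the contacts with carboxyl oxygen, which should still sit near 0.23 nm for calcium and 0.21 nm for magnesium.

I shouldn't present that agreement as proof that calcium holds on to more charge. It might, but the factor could also be making up for ion size or my bound-state definition, and it was fitted to a wide range.

So I would read the 3 kJ/mol as model bias. I'll tabulate both parameter choices and make no claim of magnesium selectivity from the uniform runs.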